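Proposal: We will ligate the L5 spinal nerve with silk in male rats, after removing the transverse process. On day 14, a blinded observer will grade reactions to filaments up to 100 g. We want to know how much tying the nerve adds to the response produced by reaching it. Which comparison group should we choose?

Review: The obvious choice, a sham, is a considerable intervention, and whatever it does will be subtracted. Likewise, an injected antibiotic used as a control for oral dosing can itself lower gut bacterial metabolites, hiding part of the microbial effect.

That misleads only when the subtracted part belongs in the answer. Shams can stay hyperalgesic at two weeks despite normal thresholds and weight bearing. Labs differ on this, so calling them recovered would require checking their change in above-threshold response area against naive rats.

You, however, want the ligature's added contribution, so any lingering surgical effect is exactly what should come off. Use ordinary shams with identical bone removal and nerve exposure, and report ligated minus sham.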